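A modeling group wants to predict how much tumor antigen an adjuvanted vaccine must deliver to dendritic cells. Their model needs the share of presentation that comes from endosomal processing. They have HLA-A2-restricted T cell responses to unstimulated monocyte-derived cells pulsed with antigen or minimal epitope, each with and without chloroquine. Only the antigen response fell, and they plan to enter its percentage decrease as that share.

Approximate the response as R = f(M × P), where M is surface HLA-A2, P is peptide supply and f saturates. Abundant control peptide can hold R at its plateau even if chloroquine lowers M. With scarce processed peptide, lowering either factor lowers R. The decrease therefore cannot identify P.

Measure M by staining, and divide background-subtracted drug fluorescence by vehicle fluorescence. Infer routes only from inhibitors leaving that ratio near one. Determine them separately with and without LPS given alongside antigen, since TLR4 stimulation can make P proteasome-dependent.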